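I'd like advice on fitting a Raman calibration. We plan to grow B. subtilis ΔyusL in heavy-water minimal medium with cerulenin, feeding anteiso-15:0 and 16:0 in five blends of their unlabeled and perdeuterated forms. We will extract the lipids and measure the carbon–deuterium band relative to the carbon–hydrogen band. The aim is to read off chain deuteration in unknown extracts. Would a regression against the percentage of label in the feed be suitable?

Regress against the labeling you measure in the harvested lipids. These cells accept labeled and unlabeled mixtures, but their membranes don't simply mirror the feed, and any remaining native chains contribute to your bands too. An error in the standards would pass into every unknown.

The main job is therefore deciding when each culture is finished. Two 1:20 subcultures look ample, being a 400-fold dilution, yet by the available account it takes five to eight for the cells both to shed their native chains and to adjust to feeding. Plan on that many after they are accustomed to heavy water.

For each blend, obtain a GC/MS profile of the inoculum and every subculture, and keep a record of regrowth times. Choose a ceiling for unsupplied chains from the calibration error you can afford. Verify the block with an unfed cerulenin culture, and begin again with fresh, retitrated inhibitor if that grows.

Collect each standard when it is under the ceiling and growing at a consistent pace. Then split its extract between Raman and GC/MS, and fit the curve to those paired values.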